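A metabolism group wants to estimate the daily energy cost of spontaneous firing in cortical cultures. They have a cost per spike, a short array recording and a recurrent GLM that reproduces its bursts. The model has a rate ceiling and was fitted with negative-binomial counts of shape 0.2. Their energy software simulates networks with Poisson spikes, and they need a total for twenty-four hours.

The natural move is to import the weights, reasoning that equal conditional means give equal totals. Yet each count drives later counts, so the whole distribution matters.

Write a fitted count as Poisson(gλ), where λ is its mean and g follows Gamma(shape r, scale 1/r). Averaging over g gives

P(0) = (1 + λ/r)^(−r),

whereas fixing g at one gives exp(−λ). These nearly coincide in quiet periods. With r = 0.2 and λ held at a burst level of one, they are 0.70 and 0.37. Five successive zeros on an electrode then have probabilities of about 17% and 0.7%.

Such gaps withdraw excitation, and the ceiling prevents large counts from compensating. The fluctuations thus appear to provide an exit from bursts. Without them, expect bursts to remain common and persist longer, inflating the energy total. Fitting afresh under Poisson is no remedy, as bursting then tends to nearly vanish.

The derivation supplies the fix: keep the weights and generate Poisson(gλ) with a new, independent g for every electrode and bin. The size of the bias is unknown, so compare both samplers' free-running durations and spike totals with the recording before multiplying by cost.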